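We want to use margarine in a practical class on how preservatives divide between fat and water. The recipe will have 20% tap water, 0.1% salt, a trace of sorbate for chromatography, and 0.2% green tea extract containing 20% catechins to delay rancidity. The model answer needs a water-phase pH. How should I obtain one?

One ingredient is a commercial material whose composition you mostly don't know. Such materials carry properties that nobody has standardised, so their names are poor guides to their effects. The same nucleic acid drug can pass a stability test in one human serum and fail in another, because the label says nothing about enzyme activity.

Your unknown is the bulk of the tea powder, with only tap water to buffer it. Catechin pKa values would lead you to pH 6 to 7, where sorbate is mostly ionised and stays in the water. Below its pKa of about 4.8, it is mostly uncharged and much of it enters the fat. You could end up marking good measurements wrong.

At your dose, green tea extract can bring the water to roughly pH 4.3, possibly because it is sold with stabilising acid. This is known for only one product, so get the number from your own jar. Dissolve it at 10 g/L in the classroom's tap water, with the salt and sorbate, and measure. Then separate a trial margarine at 80 °C, read its water at room temperature, and put that value in the model answer.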